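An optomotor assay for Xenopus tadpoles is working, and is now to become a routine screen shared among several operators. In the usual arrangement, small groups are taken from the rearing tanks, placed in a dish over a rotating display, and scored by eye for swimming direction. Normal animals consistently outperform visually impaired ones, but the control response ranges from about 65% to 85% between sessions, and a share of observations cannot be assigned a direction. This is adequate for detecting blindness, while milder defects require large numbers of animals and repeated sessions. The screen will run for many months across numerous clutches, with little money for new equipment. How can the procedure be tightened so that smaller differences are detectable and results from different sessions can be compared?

I would standardise feeding first. Recently fed tadpoles tend to hover and filter feed, which could explain both the variable controls and the unscorable observations. Move every group into clean, food-free medium about 24 hours before testing, and feed straight afterwards. The best interval is uncertain, so check once against fed siblings that they swim more and stay healthy, then keep it the same for all operators.

Fix the stage, rearing density, time of day and temperature (within 1°C), along with dish size, depth and display settings. Cover the rig with a cardboard box and allow five minutes of settling.

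Test animals singly, since group members influence each other. If you keep groups, the dish is your replicate. Run four one-minute trials, alternating direction, and film with a phone. Score coded videos every ten seconds as with, against, stationary or unclear. Report the fraction swimming separately from the fraction of swimming that follows the pattern, so that inactivity is not mistaken for poor sight.

For mild defects, add lower contrasts or narrower stripes, because a strong stimulus hides partial loss. Pilot four or five levels and keep one where controls fall about halfway between chance and their best.

Interleave sibling controls in every session and compare against them, with clutch and session as blocks. Agree beforehand what control performance invalidates a run, and have all operators score the same reference videos monthly to catch drift.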